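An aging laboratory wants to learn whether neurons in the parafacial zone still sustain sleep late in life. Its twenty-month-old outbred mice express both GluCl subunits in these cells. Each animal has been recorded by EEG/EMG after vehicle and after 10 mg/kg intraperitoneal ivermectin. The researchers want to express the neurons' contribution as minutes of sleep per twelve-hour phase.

The customary estimate, ivermectin minus vehicle, credits the neurons with everything the drug does. Write sleep after vehicle as B, and sleep after ivermectin as B + D + S, where D is the drug's own effect and S is the effect of silencing. The paired difference is D + S, however many mice are recorded.

At 10 mg/kg, D can be negative for both NREM and REM, with waking increased. Sleep can therefore fall when S is zero, and the existing recordings cannot identify S.

Identically operated, age-matched mice expressing only β form no channel, so their paired difference is D. If the effects add,

S = (ivermectin − vehicle) in two-subunit mice − (ivermectin − vehicle) in β-only mice.

Test this as the group × treatment interaction, phase by phase over four days.

Keeping D near zero reduces reliance on additivity, but the dose must still silence the cells. Try 5 mg/kg, as S may vanish at 2.5 mg/kg. These values rest on little evidence, so verify both normal control sleep and neuronal silencing in old outbred animals.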